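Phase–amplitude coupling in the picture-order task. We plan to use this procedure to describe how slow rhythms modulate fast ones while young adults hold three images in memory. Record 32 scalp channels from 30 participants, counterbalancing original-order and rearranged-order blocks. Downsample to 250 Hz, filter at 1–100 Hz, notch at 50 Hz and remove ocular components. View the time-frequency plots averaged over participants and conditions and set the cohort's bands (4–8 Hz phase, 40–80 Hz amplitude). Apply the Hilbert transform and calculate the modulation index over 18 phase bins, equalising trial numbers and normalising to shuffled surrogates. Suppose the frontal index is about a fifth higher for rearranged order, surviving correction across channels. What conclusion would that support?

It would support the conclusion that frontal gamma amplitude is more strongly tied to theta phase when people reorder three images than when they retain the original order, consistent with a role in manipulating memory contents. Choosing bands by eye could bias this if they were picked to maximise the difference. Here they come from plots pooled over conditions, match conventional theta and gamma ranges, and apply equally to both tasks, so the choice favours neither. Other frequency pairs need not be weaker for this comparison to stand. Equal trial numbers, surrogate normalisation and correction across channels further support reporting a roughly 20% increase in frontal theta–gamma coupling with rearrangement.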